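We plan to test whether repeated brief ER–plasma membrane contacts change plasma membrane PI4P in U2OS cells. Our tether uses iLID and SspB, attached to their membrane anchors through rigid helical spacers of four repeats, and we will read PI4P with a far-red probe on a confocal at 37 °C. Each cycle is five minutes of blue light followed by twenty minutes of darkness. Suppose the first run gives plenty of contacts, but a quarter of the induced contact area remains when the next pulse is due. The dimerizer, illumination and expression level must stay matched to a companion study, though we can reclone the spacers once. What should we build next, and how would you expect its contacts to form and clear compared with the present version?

Twenty minutes of darkness is many times what iLID needs to relax at 37 °C, so the leftover quarter is unlikely to be tether that is still switched on. A longer wait would probably gain little, and far-red imaging should not reactivate it.

However, iLID retains some affinity for SspB in the dark. Once light has gathered many copies between two membranes, a pair that separates can rebind before the membranes move apart. Endogenous tethers might also hold the patch, but weak rebinding is the simpler explanation. With affinity and expression fixed, I can only change how favourable the geometry is.

Assuming five residues per repeat, each spacer is about three nanometres long. Adding the folded domains gives a bridge of perhaps ten to fifteen nanometres, at the narrow end of natural junctions.

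My first instinct is to lengthen the spacers and dilute the partners. But doubling them would enlarge the gap by only about half, while letting the tether fit comfortably into natural junctions and crowd out fewer proteins. That could make dark adhesion easier. Much longer helices might eventually weaken it, though I could not locate that point with one recloning.

Shortening forces the membranes closer, which costs energy through bending and displacement of bulky proteins. Strong binding in the light could pay that cost where weak binding in the dark could not. Tighter confinement also encourages rebinding, but I expect the crowding penalty to rise faster at these distances. Removing the spacers entirely risks losing capture altogether. Since contacts are plentiful, I have some formation efficiency to trade.

I would build the tether with two rigid repeats on each side. I expect its contacts to appear more slowly and cover less area after five minutes, then clear faster and more completely, with less accumulation across cycles. I am only moderately confident, because the balance between strain and rebinding is inferred. Before collecting PI4P data, I would compare both versions over several cycles against their own dark baselines. I would also read PI4P outside the contacts, since a narrower gap could exclude the probe and mimic depletion.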